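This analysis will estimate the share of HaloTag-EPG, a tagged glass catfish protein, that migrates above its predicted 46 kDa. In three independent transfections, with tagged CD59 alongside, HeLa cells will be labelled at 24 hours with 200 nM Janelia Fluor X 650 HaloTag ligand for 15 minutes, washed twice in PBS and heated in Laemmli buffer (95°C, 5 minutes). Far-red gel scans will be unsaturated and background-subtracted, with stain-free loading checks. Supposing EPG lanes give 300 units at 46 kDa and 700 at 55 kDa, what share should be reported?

The share to report is 70%, calculated as the 700 units at 55 kDa divided by the 1,000 units in both bands. It will be described as the share of labelled HaloTag-EPG migrating above its predicted mass at 24 hours. The calculation will be made separately for each transfection, and the three values will be given with their mean and standard deviation.

Fluorescence can be read as relative amount because each HaloTag binds one ligand molecule, whatever the apparent mass of the fusion. The bond is covalent and survives heating in Laemmli buffer, and the ligand enters cells, so both internal and surface protein are labelled. Unsaturated, background-subtracted scans keep the signals proportional. Since both bands come from the same lane, loading differences cancel, and the stain-free image serves only to confirm comparable samples.

Labelling of a native HeLa protein would alter the result only if it produced a strong band at one of these positions that survived denaturation. That is very unlikely here. The chloroalkane ligand reacts with the engineered active site of a bacterial enzyme, for which HeLa cells have no equivalent, and 200 nM for 15 minutes offers little opportunity for stray covalent reactions. Loosely bound dye is removed by washing or released by SDS and heat. Any remaining background should be negligible beside an overexpressed fusion, so both bands will be assigned to HaloTag-EPG without further correction.

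The upper band represents an apparent increase of about 9 kDa, consistent with a modification such as glycosylation, although mobility alone does not identify it. Tagged CD59 provides a comparison with a known glycosylated protein and does not enter the calculation. The result will read: "Approximately 70% of labelled HaloTag-EPG migrated at 55 kDa, and 30% at the predicted 46 kDa."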